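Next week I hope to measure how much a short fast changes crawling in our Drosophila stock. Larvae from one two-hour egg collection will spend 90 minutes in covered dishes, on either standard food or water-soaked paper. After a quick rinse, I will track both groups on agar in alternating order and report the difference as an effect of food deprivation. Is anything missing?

Age mismatch is the common concern, but your narrow egg collection deals with it. With any deprivation, I also ask whether the holding conditions create an additional need whose effects could pass for hunger. That probably happens when larvae are denied protein on 20% sucrose: they drink more, and water alone reverses their fast crawling.

For that to occur, something must draw water out or prevent its replacement. Your larvae lie on plain water in covered dishes, and larvae fasted that way do not drink extra. You are also claiming an effect of food in general, which is just what you remove.

Go ahead as written, and expect the fasted group to crawl faster and straighter.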